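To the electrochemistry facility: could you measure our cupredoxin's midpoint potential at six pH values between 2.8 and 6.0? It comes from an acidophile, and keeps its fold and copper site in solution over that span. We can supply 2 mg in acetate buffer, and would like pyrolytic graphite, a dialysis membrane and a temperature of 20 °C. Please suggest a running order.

Thank you for the details. Your stability information describes free molecules, whereas we will be measuring molecules pressed against an electrode. These can fail at a much milder acidity, and permanently. The likely explanation is that they change shape while still adsorbed.

For your protein on graphite, expect a clear wave at pH 4.8 and almost none at 3.5. If we began at 2.8 and worked upwards on one film, we could lose all six points, including those that are easy to measure.

Since an acid step may be irreversible, we will collect the points from 4.8 upwards first. Below that, we will descend by about 0.3 unit at a time, using a fresh film for each value. Every film will start and finish at 4.8, and its recovery will be the final baseline-subtracted peak area divided by the initial one. A control will undergo the same buffer changes at constant pH, to show what handling alone costs.

Where recovery drops below the control's, we will mark the limit for this protein on this surface and discard the film. Please expect the curve to stop short of 2.8, as we won't assign a midpoint to the remnant of a collapsed wave.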